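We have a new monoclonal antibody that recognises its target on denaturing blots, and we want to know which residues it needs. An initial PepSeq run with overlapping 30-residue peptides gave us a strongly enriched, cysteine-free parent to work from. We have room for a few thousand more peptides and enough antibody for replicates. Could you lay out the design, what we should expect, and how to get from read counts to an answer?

Plan for scores to change outside the epitope as well as within it. Above all, expect an introduced cysteine to lower enrichment at any position, even though dimer formation might seem likely to improve capture. Other flanking substitutions can move Z considerably either way, with no consistent amino acid trend. Reading every drop as a contact would therefore give you too large an epitope.

1. Locate the shared region of your binding peptides, then trim from each end to find its boundaries. Hold length constant by padding the opposite end with alanine, glycine, serine and threonine. Offset and padding alone can change Z severalfold.
2. Make all 19 substitutions at every position and assay them in triplicate with wild type. Include plenty of nonbinding peptides and run buffer-only controls.
3. Convert counts to reads per million. Bin peptides by their abundance in the buffer controls, and subtract each peptide's control mean.
4. Calculate Z = (value − bin mean) / bin standard deviation, taking both statistics from the bin's 95% highest-density interval.
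5. Group flanking variants by the residue introduced and compare them with the wild-type range. Estimate the cysteine penalty as the median ratio of cysteine-variant Z to wild-type Z. The spread among the rest tells you how far context moves the signal.
6. Call a position critical only where most substitutions eliminate binding. With your strong parent, use mean Z below 5 for at least 12 of 19 as a working threshold. Cysteine alone never justifies a call.
7. Check those positions against the trimming boundaries. Since Z measures enrichment, confirm important affinity claims by a technique such as surface plasmon resonance.

The cysteine pattern has a small evidence base and an untested mechanism, so step 5 is your own check. It is not established under reducing conditions, and peptide scans generally miss conformational epitopes.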